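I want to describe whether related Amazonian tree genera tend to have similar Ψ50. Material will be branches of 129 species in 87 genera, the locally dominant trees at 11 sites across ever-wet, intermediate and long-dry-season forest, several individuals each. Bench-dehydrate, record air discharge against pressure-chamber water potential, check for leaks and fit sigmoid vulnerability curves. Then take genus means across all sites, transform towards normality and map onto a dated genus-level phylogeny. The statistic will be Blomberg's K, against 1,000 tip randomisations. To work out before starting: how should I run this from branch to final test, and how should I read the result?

A K exceeding the randomised values would mean that related genera have similar Ψ50. To get there, collect long branches around dawn, bag them, and take repeated paired readings as they dry. Scale air discharge from minimum to maximum and read Ψ50 at 50% on each fitted curve. Average individuals within species, then species within genera. Log-transform the magnitudes, prune the tree to the 87 genera, and calculate K. The p value is approximately the fraction of the 1,000 shuffles with K at least as large. K near 1 matches Brownian evolution, with lower values indicating weaker resemblance and higher values stronger.

Could shared climate undo this reading? Related genera might cluster in seasonal forests and share resistant xylem. But they would still resemble one another, which is all I am asking. Climate would be a possible explanation of the pattern, and would need separating out only if I claimed ancestry as its cause.

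The reading stands: p < 0.05 means that relatives among these dominant genera tend to have similar Ψ50, and otherwise no signal has been detected.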